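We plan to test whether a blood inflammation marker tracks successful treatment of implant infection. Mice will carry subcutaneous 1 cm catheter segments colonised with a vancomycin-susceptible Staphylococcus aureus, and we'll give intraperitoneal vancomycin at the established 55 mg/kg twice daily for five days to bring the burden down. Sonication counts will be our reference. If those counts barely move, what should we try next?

Best answer: Many people would suspect underdosing, but that regimen can work against S. aureus in this model. Look instead at the fact that some of your organisms live deep inside an object. Solid surroundings restrict movement in either direction, so a procedure can miss whatever lies within. Kidney stones show the outward version: brief grinding can leave cultures falsely negative, probably because the microbes remain inside the chunks.

Yours would be the inward version. Vancomycin has to enter the tube during treatment, whereas sonication frees the occupants afterwards whether it did or not. Counts would stay high, you might blame biofilm tolerance, and you would have no successful treatment against which to judge your marker.

Change the implant before changing the drug. With no blood passing through, subcutaneous segments become occluded by tissue and immune cells, which probably shelters luminal biofilm from an otherwise active antibiotic. Open each segment lengthwise before you inoculate it, then place it with the exposed lumen facing down on the underlying tissue. Make sure that none flips as you close, and handle vehicle controls alike. The size of the benefit is uncertain, so confirm a fall in counts in a small pilot before collecting marker samples.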